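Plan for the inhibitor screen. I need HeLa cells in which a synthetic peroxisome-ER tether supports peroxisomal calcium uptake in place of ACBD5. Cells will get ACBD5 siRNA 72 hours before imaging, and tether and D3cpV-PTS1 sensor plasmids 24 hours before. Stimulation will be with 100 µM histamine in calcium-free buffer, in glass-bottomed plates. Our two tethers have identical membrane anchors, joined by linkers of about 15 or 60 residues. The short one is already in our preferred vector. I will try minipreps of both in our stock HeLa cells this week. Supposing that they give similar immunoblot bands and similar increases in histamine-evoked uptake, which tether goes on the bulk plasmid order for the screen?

The proposed comparison has one consequential gap: stock HeLa cells still contain ACBD5, whereas the screening cells will be depleted of it. A tie would show that both tethers can enhance uptake alongside native contacts. Choosing the short one for convenience assumes that enhancing those contacts and replacing them are the same job.

There is a physical reason they might differ. Fifteen residues span about 5 nm at full stretch, while the IP3 receptor projects more than 10 nm from the ER membrane. With ACBD5 present, a short tether could increase uptake by holding peroxisomes against the ER while neighbouring native bridges maintain roomier regions containing receptors. After knockdown, the contact could become predominantly tight and exclude the channels that supply it. Similar immunoblot bands would reveal none of this.

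The counterargument is that peroxisomes are small, so calcium released at the rim of a tight contact may suffice, and some uptake may simply follow the bulk cytosolic rise. Nor is a flexible 60-residue linker a rigid spacer, since it will usually be far shorter than its roughly 20 nm maximum. Nevertheless, it can extend to accommodate a receptor, which the short linker cannot. The opposite worry, that it holds the membranes too loosely, is less persuasive given that ACBD5 itself bridges through a long, flexible region.

The remaining conditions do not separate the constructs. Histamine in calcium-free buffer appropriately isolates store release, the anchors and sensor are shared, and the transfection timings are reasonable. The short tether's only established advantage is its vector, worth at most one subcloning against the cost of a whole screen.

Order the 60-residue tether. Failure of the short one after ACBD5 depletion is an unproven risk, but a tie in stock cells cannot exclude it, and I am moderately confident that the longer linker is the safer replacement.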